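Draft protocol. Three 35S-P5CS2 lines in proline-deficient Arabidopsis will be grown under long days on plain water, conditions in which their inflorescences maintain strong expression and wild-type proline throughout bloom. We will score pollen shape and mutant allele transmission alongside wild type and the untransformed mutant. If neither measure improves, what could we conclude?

Comments. A failed rescue is meaningful only if the missing substance was being supplied at the relevant time. Constructs of this kind can fade around flowering, leaving flowers deficient and the test empty. In that event, 100 mM NaCl twice weekly from flowering onset can restore their proline.

That false negative requires a decline in the flowers, and your lines have none under these conditions. You could conclude that restoring overall floral proline with this construct is insufficient to rescue pollen. It would not follow that no neighbouring tissue can help, since the proline may never reach the right cells.

1. Grow all three lines on plain water, as drafted.
2. Score pollen, pollinate wild-type pistils and genotype the offspring.
3. Report any failure as a lack of rescue by 35S-driven expression despite normal inflorescence proline.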